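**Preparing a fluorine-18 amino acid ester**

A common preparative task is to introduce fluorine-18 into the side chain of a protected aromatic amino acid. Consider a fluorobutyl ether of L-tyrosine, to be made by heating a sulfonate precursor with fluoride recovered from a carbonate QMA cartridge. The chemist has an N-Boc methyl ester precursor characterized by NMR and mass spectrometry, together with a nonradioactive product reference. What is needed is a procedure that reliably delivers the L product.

Heated, basic fluoride can racemize such esters by removing the alpha proton. A neutral eluent seems the natural defense, but tosylate displaces basic anions from the resin. An N-Boc methyl ester ends up nearly racemic with either tosylate or hydroxide.

1. **Select the protection.** This matters most. Prefer an N-trityl tert-butyl ester, which can retain virtually all its enantiomeric excess (ee) even with hydroxide. An N-Boc tert-butyl ester retains most of it. If the tracer must be a methyl ester, consider trityl protection or esterification after labeling, and validate either route.
2. **Prepare the cartridge.** For tosylate elution, pass only 2 mL of water through a 46 mg cartridge. Bicarbonate conditioning raises the eluate's basicity, even when followed by water.
3. **Screen any other conditioning.** Without radioactivity, pass 4 mg of tetrabutylammonium tosylate in 0.5 mL of water through spare cartridges, reading pH before and after. If converting the resin to a nonbasic counterion, check labeling yield too.
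4. **Recover the fluoride.** Trap it, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the tosylate salt in 0.5 mL of methanol.
5. **Dry and label.** Evaporate for 5 minutes at 60 °C under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile, initially heating for 5 minutes at 85 °C.
6. **Analyze precursor and product.** Confirm that a racemic standard resolves by chiral HPLC, then use peak areas to obtain ee = 100 × (S − R)/(S + R). If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Hydrolyze a standard of known ee alongside.

A large loss calls for new protecting groups before any adjustment of elution. The ranking above is approximate, and the conditioning advice rests on aqueous pH, with no direct measurement of its effect on ee. Step 6 is therefore necessary for every new precursor.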